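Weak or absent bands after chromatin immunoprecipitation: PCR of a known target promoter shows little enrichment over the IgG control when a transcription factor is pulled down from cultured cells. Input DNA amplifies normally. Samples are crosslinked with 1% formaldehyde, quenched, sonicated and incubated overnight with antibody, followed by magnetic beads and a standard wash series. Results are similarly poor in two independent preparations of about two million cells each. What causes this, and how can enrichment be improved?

The likeliest causes are too little chromatin and an antibody that performs poorly after crosslinking. Two million cells is ample for histones but often marginal for a transcription factor, and normal input amplification says nothing about capture.

1. Increase the material to about 10 million cells per immunoprecipitation, with 2 to 5 µg of antibody. Use one validated for ChIP, and check that its isotype binds your protein A or G beads.

2. Check the shearing by running purified, reverse-crosslinked DNA on a gel. Aim for 200 to 500 bp, using the least sonication that achieves this and keeping samples cold. Dilute SDS to 0.1% or less before adding antibody.

3. Adjust the crosslinking, starting with fresh formaldehyde for 10 minutes at room temperature. Longer fixation can mask epitopes. For factors that bind transiently or through partners, add 2 mM disuccinimidyl glutarate in PBS for 30 to 45 minutes beforehand, then recheck shearing.

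4. Confirm that the factor is nuclear and active in your cells, since many need a stimulus. Use primers giving an 80 to 150 bp product at the binding site.

5. Adjust the washes last. If both specific and IgG signals are high, preclear the chromatin and wash more thoroughly. If both are very low, try a gentler series without lithium chloride.

To distinguish these in one experiment, run your antibody, IgG and an H3K4me3 control from one larger preparation. Use qPCR to measure percent input at the target, an active housekeeping promoter and a negative region, because endpoint PCR can hide severalfold enrichment. Also save some input, unbound and bound material for a western blot.

Failure of H3K4me3 at the active promoter points to chromatin preparation or DNA recovery. If it works but your factor is not captured, change the antibody. Good capture without enrichment suggests inadequate crosslinking or an unoccupied site.

If these changes fail, try a tagged factor expressed near endogenous levels, or CUT&RUN, which needs far fewer cells.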